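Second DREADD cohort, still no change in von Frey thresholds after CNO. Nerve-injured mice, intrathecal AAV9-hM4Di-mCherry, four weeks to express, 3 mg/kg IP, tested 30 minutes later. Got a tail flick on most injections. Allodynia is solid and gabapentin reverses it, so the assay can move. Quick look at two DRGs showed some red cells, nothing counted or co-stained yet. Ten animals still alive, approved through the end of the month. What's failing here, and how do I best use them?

My best bet is too little hM4Di in the neurons driving the allodynia. A tail flick supports needle placement, but neither that nor a few red cells establishes coverage. Count those DRGs now, and get behavioral data from all ten mice before taking more tissue.

- Coverage may be low or in the wrong population. Stain for mCherry with NeuN, NF200, CGRP and IB4, using uninjected tissue to exclude autofluorescence. Nerve-injury allodynia depends substantially on A fibers, so hitting mainly nociceptors may not shift von Frey thresholds.
- The ligand or timing may be wrong. Your dose is reasonable, but a single reading can miss the effect, and CNO can precipitate. Make it fresh, ideally from a batch known to work.
- The receptor may be present but inhibit too weakly. Silencing by hM4Di in sensory neurons can be incomplete, and gabapentin only validates the assay.

This week, run a blinded crossover of vehicle, fresh CNO at 3 to 5 mg/kg and, if your protocol covers it, deschloroclozapine at 0.1 mg/kg IP. Leave 48 hours between sessions, and test at baseline, 30, 60 and 120 minutes. Add Hargreaves testing if approved, because a heat effect without a mechanical one suggests a working receptor in the wrong fibers. Any positive result will need a ligand control in DREADD-free mice.

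With a week to spare, perfuse six or seven and collect both sides' L3 to L5 DRGs and the lumbar cord. Check dorsal horn terminals for label, and plot coverage against each animal's response. If you can record, use the rest to test whether CNO reduces excitability in red neurons or dorsal root-evoked transmission. Otherwise, perfuse all ten.

Poor coverage calls for more vector or another route, such as intravenous PHP.S, while the wrong population calls for Cre-dependent targeting. If coverage is good but inhibition is weak, change the silencer. I would hold off on a third cohort until you know which applies.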